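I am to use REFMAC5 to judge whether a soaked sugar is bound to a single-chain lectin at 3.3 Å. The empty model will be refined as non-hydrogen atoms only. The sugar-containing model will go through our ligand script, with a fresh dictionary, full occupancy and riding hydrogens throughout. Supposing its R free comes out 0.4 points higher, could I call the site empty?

One arm carries an extra that is easy to discount because nothing in it is fitted. Such an extra still changes the calculation, and its effect gets credited to whatever I meant to test.

Here the extra is the hydrogens. In REFMAC5 at worse than 3 Å they usually raise R free by about half a point, for reasons unknown. That could account for the entire gap, and I might dismiss a real ligand.

So I could conclude nothing yet. I will set MAKE HYDROGEN NO for both models and keep automatic X-ray weighting. Each gets 40 cycles with homologue restraints, followed by a separate 20 with only jelly-body restraints added, at sigma 0.01. Since one sugar may barely move R free, I will judge binding mainly from the omit map.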